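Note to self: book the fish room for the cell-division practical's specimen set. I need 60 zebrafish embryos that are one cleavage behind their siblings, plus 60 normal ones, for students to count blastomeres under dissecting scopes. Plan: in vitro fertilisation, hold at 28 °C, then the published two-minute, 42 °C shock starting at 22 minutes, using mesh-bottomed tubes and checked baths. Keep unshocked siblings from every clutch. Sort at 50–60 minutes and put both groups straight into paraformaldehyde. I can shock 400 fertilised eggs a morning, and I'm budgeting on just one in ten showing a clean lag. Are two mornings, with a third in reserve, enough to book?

Two mornings give 800 shocked eggs, and one in ten makes 80 lagging embryos against the 60 you need. Your 400 are already fertilised, so fertilisation failures do not come off that figure again. Sampling variation is about eight or nine embryos either way, which leaves a comfortable margin if the assumed rate holds. Differences between clutches will matter more, and the reserve morning covers those.

Going into the bath, the eggs share a known starting time because you are fertilising in vitro. Mesh bottoms let the hot water reach them promptly, and checked baths remove the obvious cause of a weak or lethal shock. Afterwards some will die, some will cleave irregularly and some will carry on normally, but your budget already allows nine in ten to go those ways.

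The remaining question is whether the lag is visible when you look. At 28 °C, first cleavage comes at roughly 35 to 45 minutes and the next about fifteen minutes later. A shock at 22 minutes is intended to let the first division happen and stall the second, so your window should catch two-cell embryos beside four-cell siblings. A slightly slow clutch could mislead someone sorting by the clock alone, but you have unshocked siblings from each one to show when the second cleavage has happened. An egg that never cleaved will not pass for a two-cell embryo.

Once sorted, live embryos would keep dividing, and some shocked ones would later develop badly. Going straight into paraformaldehyde preserves the difference you selected and makes later survival irrelevant. Their eventual ploidy does not matter either, because the students are only counting blastomeres, and two versus four is easy to see under a dissecting scope. The normal 60 come from the siblings you are already keeping, so they take nothing from the shocked yield.

Book the two mornings with the third in reserve, and run the plan as written.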